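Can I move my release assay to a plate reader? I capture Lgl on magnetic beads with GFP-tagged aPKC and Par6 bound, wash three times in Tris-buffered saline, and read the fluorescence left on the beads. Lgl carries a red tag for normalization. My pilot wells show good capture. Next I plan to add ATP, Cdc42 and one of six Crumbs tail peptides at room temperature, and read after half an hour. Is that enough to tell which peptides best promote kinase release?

The reader is fine, but load the beads with Mg-ADP first, or your peptides will probably all look alike.

In cells, aPKC is thought to stall on Lgl while holding ADP from its first phosphorylation, and Cdc42 and Crumbs appear to hurry that ADP out. Washed complexes mostly act as though the pocket is already empty. ATP walks straight in, so expect it to release roughly four-fifths of the kinase within minutes, even in the cold and with no regulator.

1. Incubate the washed beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and cool to 16 °C. Try 10–15 minutes and leave the ADP in, though both choices need verifying.
2. Take a time-zero well. To the others, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then immediately 100 µM ATP. Don't let the regulators sit warm with the beads, because they slowly remove kinase themselves.
3. Hold at 16 °C. Magnetize separate wells at 2.5, 5, 10 and 15 minutes, wash once in Tris-buffered saline with 0.1% Tween-20, and read.
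4. Divide green by red and normalize to time zero. Fit F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau. Compare k(1 − P), or early slopes for slow curves, against ATP alone.

Before screening, test ATP alone on loaded and unloaded beads. Loading should strongly suppress release, and wild-type regulators should restore it. If a quick drop survives, load longer or raise the ADP. Also include regulators without ATP, each regulator singly with ATP, and AMP-PNP, which should not replace ATP.

The empty pocket is an inference from limited kinetic data, and ranking peptides this way is untested. If all six match wild type, try less peptide, since 100 µM may saturate.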